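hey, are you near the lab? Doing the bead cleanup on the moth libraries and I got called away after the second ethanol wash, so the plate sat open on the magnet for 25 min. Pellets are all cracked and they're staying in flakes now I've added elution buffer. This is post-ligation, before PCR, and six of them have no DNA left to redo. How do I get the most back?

I can't come to the bench, but most of that DNA should be recoverable, since overdried beads mainly elute slowly. Keep the flakes in the wells.

- Take the plate off the magnet and make sure the buffer covers every pellet. Add another 5 to 10 µL if needed and your PCR can take it.
- Pipette 15 to 20 times, watching for flakes stuck in the tips. Seal well, vortex and spin briefly.
- Incubate at 37 °C for 15 minutes, mixing every few minutes. If flakes persist, give them another 15 to 30 minutes, or leave them sealed in the fridge overnight.
- Put the plate back on the magnet and transfer the clear eluate. A few stubborn flakes don't mean it failed.
- For the six irreplaceable samples, elute again in 10 to 15 µL and keep the beads wet in the fridge.

Skip any extra cleanup to concentrate them, because you'd lose more. Split surplus volume across PCRs with the same sample indexes instead. If your kit supports PCR with beads present, carrying them through is another good option.

Amplify a replaceable sample first and check its yield. If it's low, add one or two cycles for the rest. For the precious six, amplify half initially so you have a second shot, then amplify the remainder and pool to preserve complexity.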